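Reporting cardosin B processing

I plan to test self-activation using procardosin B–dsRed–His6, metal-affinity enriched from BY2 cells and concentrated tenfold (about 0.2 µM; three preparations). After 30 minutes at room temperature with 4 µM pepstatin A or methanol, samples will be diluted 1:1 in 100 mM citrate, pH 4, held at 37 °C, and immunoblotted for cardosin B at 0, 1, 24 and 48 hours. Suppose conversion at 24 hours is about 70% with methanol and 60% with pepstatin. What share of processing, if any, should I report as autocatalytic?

Report no share as demonstrably autocatalytic. Most processing is pepstatin-insensitive, which points to a co-purifying protease of another class. The inhibitor-sensitive portion is ten percentage points, or about one seventh of the observed conversion, and that could easily lie within immunoblot variation across three preparations. Even if reproducible, it could come from a tobacco aspartic protease as well as from cardosin B.

This reading would fail if pepstatin left enough cardosin active to do the work over 24 hours. After dilution, however, you have 2 µM inhibitor against about 0.1 µM enzyme, a twentyfold excess even if every molecule matures. Pepstatin binds enzymes of this kind with roughly nanomolar affinity at acidic pH, so residual activity should be around a percent or less. It is also a stable inhibitor, and about 95% would have to disappear before the excess was lost.

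By comparison, rough first-order kinetics for 60% versus 70% conversion imply that about three quarters of the rate survives. A trace of uninhibited enzyme could only close that gap if the control reaction were very fast and had long since reached a plateau, which your one-hour sample would reveal. The precursor may bind pepstatin less well than mature enzyme, but the inhibitor is present throughout to capture active sites as acid exposes them. Incomplete inhibition is therefore an unlikely explanation for so much conversion.

A host protease fits readily. Metal-affinity enrichment carries over BY2 proteins, you concentrate them along with the precursor, and a trace of an acid-active enzyme, such as a vacuolar cysteine protease, has a whole day to act.

You could write: “Conversion at pH 4 was largely insensitive to pepstatin A (about 60%, versus 70% with vehicle, at 24 hours), suggesting processing mainly by a co-purifying non-aspartic protease, with no clear evidence of self-activation.”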